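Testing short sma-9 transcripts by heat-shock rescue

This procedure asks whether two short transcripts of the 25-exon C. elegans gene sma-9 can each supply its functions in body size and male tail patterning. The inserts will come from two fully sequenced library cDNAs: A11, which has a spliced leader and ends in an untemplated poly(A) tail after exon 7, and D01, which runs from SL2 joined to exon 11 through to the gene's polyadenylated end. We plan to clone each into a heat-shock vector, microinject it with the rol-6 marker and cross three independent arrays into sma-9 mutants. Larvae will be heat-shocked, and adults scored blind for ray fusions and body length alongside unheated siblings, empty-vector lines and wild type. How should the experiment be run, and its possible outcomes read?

Short cDNAs can be fragments of longer messages, so their ends matter. Incomplete reverse transcription would not place a spliced leader at either 5′ end, and priming within an A-rich stretch would not explain A11's untemplated tail. Both clones bear the marks of complete, processed transcripts and can be used as planned.

Heat-shock staged larvae at about 33°C for 30 to 60 minutes, repeating through larval development to cover growth and ray specification. Give the controls identical treatment. Measure length at a fixed adult age, within each sex, and score fusions in roughly 50 male tail sides per line and condition.

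Rescue means longer bodies or fewer fusions than in unheated siblings and heated empty-vector animals, consistently across arrays, with wild type defining complete rescue. Failure is less informative, because expression may be mistimed, mosaic or too brief. Rescue of one trait shows that the isoform can supply that function, and rescue of both shows that the short product, when induced, can supply both body size and tail patterning activity.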